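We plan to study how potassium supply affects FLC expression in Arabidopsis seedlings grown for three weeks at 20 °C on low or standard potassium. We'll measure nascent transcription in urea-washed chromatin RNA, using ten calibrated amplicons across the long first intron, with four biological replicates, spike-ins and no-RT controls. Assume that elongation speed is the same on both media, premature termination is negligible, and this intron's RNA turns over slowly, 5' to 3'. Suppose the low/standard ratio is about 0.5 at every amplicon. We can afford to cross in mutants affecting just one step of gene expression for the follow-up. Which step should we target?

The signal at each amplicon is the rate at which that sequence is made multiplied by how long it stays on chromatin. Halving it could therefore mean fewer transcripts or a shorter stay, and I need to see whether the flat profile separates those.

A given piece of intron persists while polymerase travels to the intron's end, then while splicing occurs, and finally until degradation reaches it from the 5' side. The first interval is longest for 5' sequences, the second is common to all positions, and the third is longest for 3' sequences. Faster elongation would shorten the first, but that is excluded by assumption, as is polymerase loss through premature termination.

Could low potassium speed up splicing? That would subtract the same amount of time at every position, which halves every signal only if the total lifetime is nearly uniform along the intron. Could it be nearly uniform? My first and third intervals run in opposite directions, and slow turnover means that even a modest share of excised introns staying on chromatin might balance them. I can't tell that share from the protocol. What has been found experimentally for this gene, rather than deduced, is that washed chromatin can apparently keep enough excised intron for faster splicing to give a flat ratio. This rests on slender, indirect evidence, so I would treat it as a risk to test in these seedlings before spending the crosses.

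Total RNA offers that test because it contains all the excised intron, which would upset any balance struck by partial retention. I'd run the same ten amplicons on it and first confirm that the calibrated control signal increases from 5' to 3'. With decay unchanged, faster splicing should then deplete the 5' end proportionally more, whereas reduced initiation alone should leave the ratio at about 0.5 throughout. I'll fit the total and chromatin profiles jointly, leaving retention free, and order mutants only once that shows which step has changed.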